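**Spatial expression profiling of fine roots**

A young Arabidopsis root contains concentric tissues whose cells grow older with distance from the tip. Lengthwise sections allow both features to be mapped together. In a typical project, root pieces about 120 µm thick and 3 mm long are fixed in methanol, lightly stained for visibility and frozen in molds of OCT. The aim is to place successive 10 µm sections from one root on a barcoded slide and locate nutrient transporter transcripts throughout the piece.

Standard practice is to mount the block and bring its face parallel to the knife, but this orients only the embedding medium. A root can lift or arch before the OCT hardens, and adding an OCT cap leaves it just as crooked.

Very small angles matter. A straight root of diameter d and length L, inclined at θ and cut at thickness t, gives approximately (d − L tan θ)/t end-to-end sections. This root offers 12 at best, loses nearly half at 1°, and offers none at 2.3°.

When nearly the whole series is needed, transfer the root to a platform cut by the cryostat itself. Begin by freezing blank OCT on the chuck and shaving it until the knife sweeps a continuous surface larger than the root. Clamp the head angle, draw an index mark for the chuck's rotation, and maintain both settings.

Next, locate the root by its stain and dig it out in the cold. Clean off as much medium as possible, because uneven residue would prop up one end. **The entire root must touch the platform**, as this contact puts it in the plane of the cut. Soften an arched root only until it lies down. Coat it sparingly with chilled OCT and freeze straight away, before the platform can melt.

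Back the head off, seat the chuck at the index mark, and wait for its temperature to stabilize. Approach at section thickness and keep everything from the first sign of root, spacing sections so their OCT does not overlap. Both ends should emerge almost together. A patch that creeps along the root reveals remaining tilt, whereas disconnected patches point to arching.

Experience with this technique is limited and comes from fixed worms, so it may not carry over to roots, particularly fresh ones. Rehearse with expendable roots, pool two or three per extraction, and compare RNA integrity between transferred and untransferred material.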